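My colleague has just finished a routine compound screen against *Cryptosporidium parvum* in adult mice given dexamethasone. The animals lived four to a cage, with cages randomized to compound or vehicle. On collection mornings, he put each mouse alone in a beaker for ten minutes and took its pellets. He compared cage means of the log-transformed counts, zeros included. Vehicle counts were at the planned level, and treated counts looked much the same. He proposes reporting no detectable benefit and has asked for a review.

Report the result as he proposes, with the estimated effect and its confidence interval. Nothing about the animals' accommodation calls for a repeat.

Housing can hide a drug effect when immunosuppressed mice are kept alone through the infection. Under those conditions, fewer may shed and their output can be far lower, so even an active compound has little to suppress. These mice, however, lived in fours. Their only time apart was a few minutes in a beaker, which is the ordinary way to obtain an individual specimen from a group-housed animal. The vehicle arm also reached its planned level, so there was an adequate infection to treat.

His analysis suits the design. Cages were the units randomized, and comparing their means avoids treating cagemates as independent. Keeping the zeros ensures that any animals the compound cleared still contribute to the comparison.

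The write-up should state the group size and any deaths or separations, as usual. If the interval excludes the smallest reduction worth pursuing, he can set this regimen aside and move to the next compound.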